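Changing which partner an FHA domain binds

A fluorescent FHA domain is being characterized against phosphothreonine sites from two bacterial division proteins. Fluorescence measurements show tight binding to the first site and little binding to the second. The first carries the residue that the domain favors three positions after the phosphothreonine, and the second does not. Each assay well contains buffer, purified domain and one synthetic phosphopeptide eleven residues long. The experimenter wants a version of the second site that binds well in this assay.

Put the favored residue at +3 in the second peptide. Such edits can fail with whole proteins in cells, where the domain may also touch a surface outside the motif, or one substrate may supply most of the accessible phosphothreonine. Here each well holds a single short peptide at a chosen concentration, so there is no distant surface and no competing substrate. Titrate the edited peptide alongside both originals and fit their dissociation constants. If binding improves only partly, copy the other residues from −2 to +3 as well.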